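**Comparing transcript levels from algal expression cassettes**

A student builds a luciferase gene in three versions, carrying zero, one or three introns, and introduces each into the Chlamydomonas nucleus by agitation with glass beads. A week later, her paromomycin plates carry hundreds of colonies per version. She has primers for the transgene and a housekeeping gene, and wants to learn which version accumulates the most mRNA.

Screening should precede RNA extraction. Resistant colonies frequently fail to express, and mixing them all can bury transcript differences in background, even where luciferase differences remain visible.

Assay about 160 random clones per version for activity. If expressers are rare, retest the five strongest of each and pool those for RT-qPCR. Report the outcome as a comparison of the best clones, stating the expressing fraction separately. If most clones of every version express, enrichment may be unnecessary. This advice has narrow support and laboratories disagree, so confirm that mRNA follows activity in your cultures.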